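A good preliminary fit to an electron resonance spectrum seems to vindicate a line width borrowed from a simpler molecule. It probably reflects two omissions cancelling. An electron hopping between two sites averages the hidden couplings behind that width, so fixing it may inflate the fitted hopping rate.

Likewise, a model that assumes a sugar coat everywhere on an artery returns a coat length even where the force probe meets bare cells. Pooled fits then report lost coverage as thinning. In both cases, an untested assumption risks distorting what is estimated.

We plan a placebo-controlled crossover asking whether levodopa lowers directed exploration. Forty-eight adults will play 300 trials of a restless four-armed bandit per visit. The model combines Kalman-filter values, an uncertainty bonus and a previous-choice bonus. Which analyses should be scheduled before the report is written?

This model fixes the memory of repetition, leaving other terms to absorb anything older. That memory corresponds to the borrowed width or assumed coat, and exploration to the rate or length. People repeat choices from several trials back, and those arms have low uncertainty, so exploration reads low. If levodopa weakens repetition, this bias eases and can hide a real decline. Evidence on the size of the masking is thin, so allow time to measure it:

1. Start a trace H at zero each session, updating every arm after each choice: H ← H + α(chosen − H), where chosen is 1 or 0.
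2. Estimate drug shifts on its weight, α, exploration and inverse temperature.
3. Try an exploration bonus counting distinct alternatives sampled since each arm's last selection, which can match or beat Kalman uncertainty.
4. Cross-validate all four repetition and uncertainty pairings within each condition, and report each exploration shift.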